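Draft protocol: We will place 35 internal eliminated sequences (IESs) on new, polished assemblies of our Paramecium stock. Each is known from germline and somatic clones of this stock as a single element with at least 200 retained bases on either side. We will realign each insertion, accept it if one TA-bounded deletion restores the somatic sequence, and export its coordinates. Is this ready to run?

Comments: Strain differences could spoil exact matches, but the clones and assemblies come from the same stock.

The acceptance rule allows only one structure, and such rules lose real cases that have another. In IES searches, two elements separated by a few retained bases align as one insertion and are generally rejected together. That is why a full catalogue needs its rejects and read-only sites tested as tandem pairs.

The merging, however, requires a spacer too short to anchor an alignment. Your targets are established single elements with 200 bases of anchor on each side, which is just what the filter handles well. Run it as drafted.

1. Locate each target by its cloned flanks.
2. Realign, considering all equivalent gap placements.
3. Accept exact, single TA-bounded deletions and export the coordinates.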